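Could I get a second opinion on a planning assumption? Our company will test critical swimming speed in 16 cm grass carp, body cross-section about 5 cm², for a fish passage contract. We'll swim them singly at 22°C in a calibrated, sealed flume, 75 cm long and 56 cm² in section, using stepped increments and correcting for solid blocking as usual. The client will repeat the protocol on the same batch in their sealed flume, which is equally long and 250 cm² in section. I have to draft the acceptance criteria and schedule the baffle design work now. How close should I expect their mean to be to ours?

The usual expectation is close agreement. The batch, protocol and working length are the same. The fish blocks about 9 percent of your section and 2 percent of theirs. Both fall below the customary 10 percent threshold, and you correct for blocking anyway.

Could the means still separate? Calibration should control nominal velocity, and routine flushing should control oxygen. But the blocking correction only accounts for water speeding up around the body. It says nothing about room to swim.

How much room is there? If square, your section is about 7.5 cm wide, less than half a body length. Theirs is about 16 cm wide. A steady tail beat spans roughly a fifth of body length, or about 3 cm. That leaves only 2 cm on each side of a perfectly centred fish in your flume.

Does that matter near exhaustion? I think so. Carp shift to bursting and coasting at high speeds, with larger tail strokes and sideways excursions. That gait lets them complete further increments. Equal length gives equal forward room, but your walls could hinder the gait and end the test early.

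Could the narrow flume help instead? Nearby walls can offer slower water and some hydrodynamic benefit. But the slow layer should be thin at these speeds, and the client's fish can approach walls too. Restricted movement seems the stronger effect to me.

So I expect the client's mean to be higher, even after correction. I am moderately confident of the direction and unsure of the size. A gap of 10 to 20 percent would not surprise me, though that is only a planning judgement. I would not promise equivalence in the acceptance criteria. Run a small randomised comparison in both flumes first, and set the tolerance from it. Schedule the final baffle velocities after the wider flume's results arrive.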